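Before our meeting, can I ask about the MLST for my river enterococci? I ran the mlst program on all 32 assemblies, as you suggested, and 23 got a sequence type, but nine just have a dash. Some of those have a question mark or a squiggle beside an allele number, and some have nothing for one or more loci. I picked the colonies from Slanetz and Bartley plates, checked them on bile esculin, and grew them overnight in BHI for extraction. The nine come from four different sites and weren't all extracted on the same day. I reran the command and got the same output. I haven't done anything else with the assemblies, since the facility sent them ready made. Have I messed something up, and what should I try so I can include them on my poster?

You probably haven't messed anything up. River enterococci often have sequence types that aren't in the database, and your plates also grow species such as E. hirae, E. durans and E. casseliflavus, which the E. faecalis and E. faecium schemes don't cover.

A squiggle means a full-length allele that differs from the known ones, a question mark means a partial match, and a dash at a locus means no acceptable match. I'd work through the nine in this order:

1. Check the species. Upload each assembly to PubMLST's Identify Species tool and compare the result with the scheme in column two of your output. Several missing or inexact loci usually mean another species, which you can simply report by name. If the wrong scheme was chosen, rerun with --scheme efaecalis or --scheme efaecium.

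2. Look for new types. In those two species, seven complete alleles with a squiggle, or seven exact matches without an ST, suggest something new. Query the assembly on PubMLST, since your local database may be old. You can save new alleles with --novel and submit them for numbering once quality is confirmed.

3. Check assembly quality. Run QUAST on all 32 so you can compare, expecting roughly 2.5 to 3.7 Mb. Unusually many contigs could explain partial or missing loci. A much larger genome, or CheckM contamination above about 5%, suggests a mixed culture.

4. Rescue any poor ones. Ask the facility for the reads and try typing directly from them with SRST2, or Sanger sequence a single troublesome locus. Mixed cultures need restreaking to purity and resequencing.

All nine can go on the poster, labelled as another species, a putative novel ST or unresolved, so you needn't wait for official numbers. If you only have time for one thing before we meet, do the species check and bring it with the mlst output.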